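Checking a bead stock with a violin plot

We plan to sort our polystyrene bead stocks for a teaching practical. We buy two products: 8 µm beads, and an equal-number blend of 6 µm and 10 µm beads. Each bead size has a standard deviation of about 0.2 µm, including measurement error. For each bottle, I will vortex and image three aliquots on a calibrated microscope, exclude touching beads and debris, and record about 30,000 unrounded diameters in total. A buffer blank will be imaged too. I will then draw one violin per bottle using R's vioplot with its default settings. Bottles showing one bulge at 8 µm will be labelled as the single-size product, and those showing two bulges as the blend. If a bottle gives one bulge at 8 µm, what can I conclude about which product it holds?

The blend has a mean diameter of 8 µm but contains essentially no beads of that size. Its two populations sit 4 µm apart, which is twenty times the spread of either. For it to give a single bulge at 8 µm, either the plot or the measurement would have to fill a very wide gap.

Could the violin's smoothing fill it? Defaults differ between programs, so the useful question is how much smoothing that would take. Two equal Gaussian peaks merge when their separation is no more than twice their standard deviation after smoothing. If your sizes were only two or three standard deviations apart, a generous default could hide the blend. At 4 µm apart, each peak would have to broaden from 0.2 µm to 2 µm. That needs a bandwidth about as large as the standard deviation of the whole blend, which is not a plausible default for 30,000 measurements.

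The imaging offers no convincing route to a false peak either. You exclude touching beads and debris, the blank reveals stray particles, and the scale is calibrated. Even if all the larger beads settled out, the remaining bulge would sit at 6 µm.

Given that each bottle holds one of these two products, one bulge at 8 µm identifies the single-size product. Go ahead and label the bottles as planned.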